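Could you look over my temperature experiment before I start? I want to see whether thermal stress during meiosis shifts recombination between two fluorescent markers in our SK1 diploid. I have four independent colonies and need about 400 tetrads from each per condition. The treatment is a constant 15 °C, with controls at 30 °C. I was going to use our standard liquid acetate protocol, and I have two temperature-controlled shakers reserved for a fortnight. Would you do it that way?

Yes, keep the shakers. I would move to acetate agar if either condition approached the strain's hot limit, about 37 °C for SK1, because sporulation in liquid can collapse there. Your treatment is 15 °C, where the two methods perform similarly, and your control is at a routine temperature.

Pregrow each colony as usual, split it between the two temperatures, and keep flask volumes and shaking identical. Allow about ten days, since cold slows meiosis. Then confirm that you have enough four-spored asci and score those with 2:2 segregation of both markers.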